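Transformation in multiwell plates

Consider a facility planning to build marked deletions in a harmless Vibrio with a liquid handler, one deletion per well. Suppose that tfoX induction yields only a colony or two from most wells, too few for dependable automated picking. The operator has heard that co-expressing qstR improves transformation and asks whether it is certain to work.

It is not certain, as the roughly hundredfold benefit is known from a single V. vulnificus strain. It is nevertheless the first thing to try when yields are low but detectable, because QstR is required with TfoX and can limit transformation. Assign wells to tfoX alone and to tfoX-qstR, seeding them from independent cultures induced with 100 μM IPTG. Reserve wells for no-DNA and strong-transformer controls. Divide resistant colonies by viable cells for each culture, and adopt co-expression for the production run if the increase is large.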